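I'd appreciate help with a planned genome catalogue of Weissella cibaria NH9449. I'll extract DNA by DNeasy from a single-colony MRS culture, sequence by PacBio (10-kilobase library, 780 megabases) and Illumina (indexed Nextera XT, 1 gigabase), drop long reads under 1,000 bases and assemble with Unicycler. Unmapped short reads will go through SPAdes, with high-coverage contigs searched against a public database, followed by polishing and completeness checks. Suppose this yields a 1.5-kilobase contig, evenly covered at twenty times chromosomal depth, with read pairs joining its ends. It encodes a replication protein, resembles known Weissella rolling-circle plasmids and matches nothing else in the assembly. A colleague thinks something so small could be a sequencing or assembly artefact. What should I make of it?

Small size is no reason for doubt, because rolling-circle plasmids need little more than replication origins and a Rep gene, which fit within 1.5 kilobases. Could an artefact give the same evidence? A collapsed tandem repeat can look circular and deeply covered, but it should have junctions with the chromosome, and your contig matches nothing else in the assembly. Stray reads from another indexed sample would normally give low coverage, far below twenty times the chromosomal depth of a single-colony culture. Nor would misassembly invent an evenly covered, Weissella-like replicon. Its absence from the PacBio data would be unsurprising, since a 10-kilobase library selects against such small molecules.

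The joined ends, depth and replication gene all agree. Catalogue it as a small, circular, multicopy plasmid of NH9449, probably replicating by a rolling-circle mechanism. Trim any duplicated end overlap, and report roughly twenty copies per chromosome as an estimate from read depth.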